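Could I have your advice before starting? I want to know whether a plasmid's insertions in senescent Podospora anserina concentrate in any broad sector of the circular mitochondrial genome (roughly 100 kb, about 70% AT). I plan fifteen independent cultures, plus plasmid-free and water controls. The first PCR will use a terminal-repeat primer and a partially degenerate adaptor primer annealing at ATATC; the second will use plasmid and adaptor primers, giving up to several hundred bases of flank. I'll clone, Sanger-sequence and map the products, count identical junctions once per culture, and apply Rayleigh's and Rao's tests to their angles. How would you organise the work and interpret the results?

I would start with what the adaptor primer does besides adding a tag, which is to select junctions near ATATC. At 70% AT, that motif should occur roughly every 450 bases per strand, comparable to your flank length. You will miss individual junctions, but each quarter of the genome should hold roughly 110 sites across both strands, varying by about 10% by chance. With around 50 junctions, a convincing broad cluster would need something like a twofold difference in recovery. That is unlikely, and you can check it on the reference sequence.

The other handling steps also select a little. Polymerase and ligation favour short products, cleanup columns lose the smallest, UV damages excised bands, and E. coli tolerates some AT-rich inserts poorly. These effects mostly depend on the immediate flank, so they should not favour a whole sector. Use blue light and collect a broad size range.

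Senescence itself amplifies some mitochondrial segments and depletes others. Counting identical junctions once per culture removes much of that distortion, although your map will still describe insertions that persist in senescent mycelium, which may differ from where they first occur.

Your plan is sound. Extract and amplify the fifteen cultures separately alongside the controls, and sequence similar numbers of clones from each. Accept reads showing a clear transition from plasmid to uniquely mapped mitochondrial sequence, confirm a few by direct PCR, and convert positions to angles as 360 times position divided by genome length. A significant Rayleigh test supports one preferred sector, so report its mean direction and resultant length, and check that no single culture drives it. Rao's test alone being significant suggests several clusters or tight local hotspots. If neither is significant, you have no evidence of concentration, although a weak preference remains possible. A clear sector shared across cultures can reasonably be read as real.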